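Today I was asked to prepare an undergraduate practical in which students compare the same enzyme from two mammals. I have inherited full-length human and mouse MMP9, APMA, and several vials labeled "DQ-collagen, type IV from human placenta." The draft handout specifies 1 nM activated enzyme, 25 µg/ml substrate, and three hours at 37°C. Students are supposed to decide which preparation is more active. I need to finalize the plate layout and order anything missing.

The collagen is human, and one of my enzymes is mouse. At 1 nM, I should expect a climbing human curve and a mouse curve lying on the blank, because mouse MMP9 reportedly fails to digest this reagent detectably even when active. My students could easily declare a good preparation dead.

I will order porcine DQ-gelatin and base the comparison on that. After overnight APMA activation at 37°C, they can run dilutions around 0.25 nM human and 1 nM mouse enzyme with 25 µg/ml gelatin for 30 minutes. Within the proportional range, they will subtract the no-enzyme slope and divide by enzyme concentration.

The collagen observation is not well established, so I will rehearse with both substrates. If human enzyme cuts the collagen while mouse enzyme cuts only gelatin, I can keep collagen as a demonstration. If mouse enzyme cuts neither, I must check its activation and quality.

My handout should leave the mechanism open. Without testing mouse collagen IV, I cannot separate a species mismatch from generally weaker collagen IV cleavage.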